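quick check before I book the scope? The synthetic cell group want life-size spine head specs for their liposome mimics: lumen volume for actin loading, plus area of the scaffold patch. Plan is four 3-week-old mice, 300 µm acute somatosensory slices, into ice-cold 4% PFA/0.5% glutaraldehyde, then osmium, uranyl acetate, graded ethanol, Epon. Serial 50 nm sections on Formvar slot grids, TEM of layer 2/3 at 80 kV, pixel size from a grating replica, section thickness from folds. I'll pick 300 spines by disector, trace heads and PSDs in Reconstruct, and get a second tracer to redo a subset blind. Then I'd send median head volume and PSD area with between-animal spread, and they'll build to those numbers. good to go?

Most of your measurement chain is well protected. The disector avoids favouring large spines, the grating replica and folds calibrate all three axes, and 50 nm sections sample a typical head several times. Obliquely cut PSDs are harder to outline, but serial reconstruction and the second tracer should keep that error modest.

Those checks establish the size of a spine in Epon, however, and your colleagues will build to it as the size in life. Aldehyde fixation, osmium, ethanol dehydration and resin curing all alter dimensions, usually with net shrinkage. As a rough illustration, a 10–20% linear loss removes about 20–35% of an area and 25–50% of a volume. That can largely cancel in a comparison between groups, but here it passes straight into the liposome size, actin load and scaffold patch. All four mice share the bias, so the between-animal spread won't reveal it.

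A standard correction factor wouldn't reliably fix this. Slicing, chilling and slow fixative penetration into 300 µm of tissue can swell or reshape spines before dehydration starts, and a protein-dense PSD needn't shrink like a watery head. Measuring the whole slice before and after processing also falls short, because loss of extracellular space changes slice dimensions without equivalent changes inside spines.

I'm fairly confident that the raw medians risk misleading the builders, probably towards undersized mimics, though I'm unsure by how much. Book the scope, with two changes. First, calibrate head volume against living layer 2/3 spines in sister slices, for example using two-photon brightness of a cytosolic fill normalized to a large dendrite or soma that fills the focal volume, allowing for missed small spines when comparing distributions. Second, send the calibrated volume with its uncertainty, and give PSD area as an embedded-tissue measurement with an approximate range for its living size, since the volume correction won't transfer exactly.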